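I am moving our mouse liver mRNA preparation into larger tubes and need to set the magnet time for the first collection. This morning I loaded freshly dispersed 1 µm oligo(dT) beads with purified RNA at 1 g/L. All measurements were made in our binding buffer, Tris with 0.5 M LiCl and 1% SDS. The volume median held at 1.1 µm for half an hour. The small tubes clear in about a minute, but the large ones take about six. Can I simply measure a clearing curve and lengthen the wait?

Yes, that is the right approach. Clearing tests can mislead when RNA-loaded beads are suspended in deionized water, because they can form clusters of several micrometres that reach the magnet sooner than single beads would. You worked in the actual binding buffer, with high salt and SDS, and your steady size reading fits single beads. The longer wait is what a wider tube should require, since beads must travel farther and the magnetic pull falls off steeply with distance.

1. Make a dilution series of your bead suspension in binding buffer, and read its turbidity against a buffer blank. Include standards low enough to measure the loss you are willing to accept.
2. Fill the large tubes to the greatest volume you will use, at your normal bead concentration and working temperature. Mix them and take a starting sample.
3. Place the tubes on the magnet and withdraw the supernatant after 2, 4, 6, 8 and 12 minutes. Use a separate tube for each time, and pipette exactly as you would during a preparation.
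4. Mix each supernatant, read it, and convert the reading to concentration. The collected fraction is 1 − C(t)/C(0), where C(0) is the starting concentration.
5. Find the earliest time that meets your target, such as 99% collection, and extend the series if none does. Repeat that point in triplicate, including the rack position that clears most slowly.
6. Add a modest margin and write the time into the protocol, together with the tube type, fill volume and rack.
7. Confirm the time on your first real liver lysate, because a more viscous liquid slows the beads.

If the resulting wait is inconvenient, divide the sample among narrower tubes or use a magnet built for the larger size. Your suspension and test buffer can stay as they are.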